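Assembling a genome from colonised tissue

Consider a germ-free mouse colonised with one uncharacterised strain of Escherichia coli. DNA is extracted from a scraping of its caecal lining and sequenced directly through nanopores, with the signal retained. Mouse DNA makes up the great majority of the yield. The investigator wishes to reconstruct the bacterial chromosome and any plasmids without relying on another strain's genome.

The customary approach assembles whatever fails to align to the mouse, but failure to align does not make a read bacterial. Leftover mouse repeats exaggerate depth, tangle the graph and can masquerade as plasmids.

Add a positive criterion: Dam methylation, which E. coli has and mice lack. Basecall with a 6-methyladenine model, preserving modification tags, and subtract mouse reads. At the Dam sites within each remaining read, treat probabilities over 0.8 as methylated and under 0.2 as unmethylated. Provisionally retain reads with three or more such calls, at least half of them methylated, and adjust until almost no mouse-aligned reads would qualify. Estimate depth from the retained bases alone, and assemble those reads.

Genuine plasmids should be methylated and should not match mouse repeats. Small ones may be filtered out, so seek them among the rejects and by PCR.

This works only for unamplified DNA containing one Dam-positive species. Supporting evidence is narrow, and newer chemistry may reduce the gain. Judge it against assemblies of the whole unaligned pool and a size-matched random sample.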